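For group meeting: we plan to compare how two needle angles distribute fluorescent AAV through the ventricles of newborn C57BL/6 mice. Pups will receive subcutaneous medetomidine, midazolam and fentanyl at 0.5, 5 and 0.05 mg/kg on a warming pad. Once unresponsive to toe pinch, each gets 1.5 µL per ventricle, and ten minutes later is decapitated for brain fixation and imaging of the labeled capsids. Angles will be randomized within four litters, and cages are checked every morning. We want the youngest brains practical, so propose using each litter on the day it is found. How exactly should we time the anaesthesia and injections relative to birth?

How old is a litter when it is found? With morning checks, it is anywhere from minutes to about 24 hours old. I need to decide whether that spread matters here.

Is the anaesthetic a problem so soon after birth? Newborns clear drugs slowly, and this mixture depresses breathing. That would worry me if the pups had to recover, nurse and survive the night. But they are killed ten minutes after injection. They are kept warm, and newborn mice tolerate low oxygen far better than adults. Delayed deaths and maternal rejection can't affect this endpoint. Could the depth be inadequate? Onset may vary, but each pup must lose its toe pinch response first.

Does the virus need more time or a particular age? It would if the readout were gene expression. Here you image the labeled capsids themselves. Ten minutes is a reasonable interval for seeing early spread through the ventricles.

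Is the volume too large? I don't think so. An injection of 1.5 µL per side is within ordinary neonatal practice. Pressure will drive some of the spread, but both angles get the same volume. Could age differences mimic an angle effect? Littermates are born within a few hours of each other, and angles are randomized within litters. Age should therefore mostly add variation between litters.

Do any of these concerns justify waiting a day? I find none that does, and I am fairly confident of that. I would go ahead on the morning each litter is found, counting it as P0. No exact number of hours after birth is needed. As usual, let delivery finish and use pink, active pups with a milk spot. Dose each by weight and inject once the toe pinch response is gone, probably after ten to fifteen minutes. Stagger the pups so that each is decapitated ten minutes after its own second injection.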